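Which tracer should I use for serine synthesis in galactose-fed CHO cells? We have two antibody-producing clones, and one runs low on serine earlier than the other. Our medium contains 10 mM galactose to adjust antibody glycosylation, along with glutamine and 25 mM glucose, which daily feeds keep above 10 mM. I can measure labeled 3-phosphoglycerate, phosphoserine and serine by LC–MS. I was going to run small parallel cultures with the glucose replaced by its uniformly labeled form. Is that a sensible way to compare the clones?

Yes, go ahead. The deciding detail is that your cultures never run out of glucose. It supplies most of their glycolytic carbon even with galactose present, so it should label 3-phosphoglycerate (3-PG) strongly.

Tracer choice gets awkward when galactose replaces glucose and the defect depends on that replacement. The available nutrients then label 3-PG poorly, and prolonged glucose exposure could remove the defect. That calls for a 10–30 minute labeled glucose spike into the existing medium. Your cells see glucose continuously, so you have no such time restriction.

Use [U-¹³C₆]glucose at the normal concentration in both medium and feeds, leaving galactose unchanged. Run at least three cultures per clone at matched viable densities, and sample from minutes through several hours. Correct for natural abundance and divide M+3 by the sum of M+0 through M+3 for each metabolite.

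Confirm similar 3-PG labeling, then compare product labeling and pool sizes. Measure serine in the medium too, since imported serine dilutes the label and faster consumption could explain the early shortage.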